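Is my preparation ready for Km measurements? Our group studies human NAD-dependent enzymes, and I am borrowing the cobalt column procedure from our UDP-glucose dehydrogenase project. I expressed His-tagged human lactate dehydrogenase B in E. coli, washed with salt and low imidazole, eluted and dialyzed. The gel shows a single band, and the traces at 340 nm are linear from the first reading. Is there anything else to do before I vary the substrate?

Most people would go straight to initial rates and a Michaelis–Menten fit, and that is right here. An extra wash with borate at pH 9.2 is needed when human UDP-glucose dehydrogenase is made in E. coli, because it retains UDP-4-keto-xylose, which causes a lag and raises apparent Km values. Your protein is lactate dehydrogenase, which lacks that UDP-sugar site. Keep your preparation, hold the cofactor near saturation, and vary the substrate below any inhibitory range. Fit rates measured before 10% depletion to v = Vmax[S]/(Km + [S]).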